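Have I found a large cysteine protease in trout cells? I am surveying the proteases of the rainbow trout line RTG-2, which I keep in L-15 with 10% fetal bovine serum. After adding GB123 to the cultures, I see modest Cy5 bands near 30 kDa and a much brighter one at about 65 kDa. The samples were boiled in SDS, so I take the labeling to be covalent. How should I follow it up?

Run the nonreactive amide analog, GB125, next to GB123 before pursuing that band. If both light it up, the labeling does not need the warhead, and your likeliest candidate is bovine albumin from the medium, at about 66 kDa. These non-quenched Cy5 compounds can stay with albumin on a denaturing gel, so surviving SDS does not demonstrate an active-site reaction.

Give each compound at 1 µM for four hours, with and without an hour of 50 µM JPM-OEt beforehand, and match the DMSO. Call something cathepsin activity only when the inhibitor knocks it down and the amide misses it. Your lower bands may well pass, and you should quantify those one by one. Albumin should stay bright under all four conditions.

You could also try the quenched probe GB119, which should make albumin faint, although it may overlook cathepsin B. The evidence here covers just one probe family, so check your own system. For instance, wash some cells, label them without serum, and see whether the upper band fades.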